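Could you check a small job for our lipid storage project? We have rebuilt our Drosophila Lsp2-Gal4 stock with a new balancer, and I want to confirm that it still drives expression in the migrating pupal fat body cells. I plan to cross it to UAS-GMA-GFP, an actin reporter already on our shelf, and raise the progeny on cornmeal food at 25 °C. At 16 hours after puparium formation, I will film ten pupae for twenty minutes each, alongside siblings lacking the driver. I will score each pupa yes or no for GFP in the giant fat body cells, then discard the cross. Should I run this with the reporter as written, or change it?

The signal begins with the cross. If the rebuilt stock is balanced, only some progeny inherit Lsp2-Gal4, and the others supply the planned driverless siblings. Both groups carry the reporter and share the same food and temperature, so their comparison isolates the contribution of the driver chromosome. The balancer segregates away from that chromosome and is therefore absent from the animals expected to glow.

Lsp2-Gal4 becomes active in the fat body during the third larval instar, and 25 °C supports good Gal4 activity. GMA-GFP thus has many hours to accumulate and mature before imaging. Some fluorescence at 16 hours could be protein carried over from the larva, which would matter for a claim about ongoing pupal transcription. For confirming that the stock still labels these cells, it serves equally well.

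The larval fat body then dissociates, but its cells survive and retain their contents. By 16 hours, head eversion is complete and individual cells are accessible to imaging. Lipid droplets crowd the cytoplasm, yet GMA marks cortical actin and should outline such large cells clearly. Nothing is fixed or washed, so no processing step can remove the signal. Fat body and pupal case autofluorescence could mimic a weak positive, but the siblings reveal that background directly.

The remaining question is whether the reporter harms what it labels. An overexpressed actin-binding domain could subtly affect actin dynamics, although GMA is generally well tolerated. Even altered speed or protrusion shape would leave a green cell scored as green. Twenty minutes of ordinary imaging should not bleach away the answer, and ten pupae are ample for a driver expected to label essentially every carrier. Because the cross is discarded, no reporter effect passes into later lipid experiments.

Run it as written with UAS-GMA-GFP. There is every reason to expect a clear yes or no on the rebuilt stock.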